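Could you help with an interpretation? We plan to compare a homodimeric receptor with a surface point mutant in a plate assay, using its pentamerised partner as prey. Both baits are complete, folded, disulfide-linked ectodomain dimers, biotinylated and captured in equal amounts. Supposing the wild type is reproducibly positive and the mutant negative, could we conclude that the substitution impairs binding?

A blank well from an altered version of a paired protein raises the question of whether the pairing was lost. Isolated domains of a homodimer can fail on plates yet bind normally by surface plasmon resonance, possibly because cutting them out disrupts the dimer.

That concern, however, starts with a receptor being split, and yours stays whole. Both baits are folded covalent dimers, present at the same density and facing the same washes. The substitution is the only difference between them.

So yes, you could draw that conclusion. Run the plate with your usual controls, and report that the substitution reduces binding to below the assay's detection limit.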